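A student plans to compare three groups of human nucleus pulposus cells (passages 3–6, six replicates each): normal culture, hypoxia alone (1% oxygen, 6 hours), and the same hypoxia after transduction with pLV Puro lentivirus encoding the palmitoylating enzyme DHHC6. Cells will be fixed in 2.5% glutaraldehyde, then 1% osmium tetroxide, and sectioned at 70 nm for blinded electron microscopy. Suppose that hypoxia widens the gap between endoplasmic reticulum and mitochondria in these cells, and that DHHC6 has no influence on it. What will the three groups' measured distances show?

The normally cultured cells will show the shortest distances between endoplasmic reticulum and mitochondria. Both hypoxic groups will show wider gaps, and they will be similar to each other within sampling variation. There will be no rescue in the DHHC6 group.

The two hypoxic groups receive the same six hours at 1% oxygen, which is what widens the gap. If DHHC6 has no influence on that spacing, making more of it will leave the widening in place. Close contacts typically have gaps of roughly 10–30 nm, which electron microscopy resolves well in osmium-fixed membranes. Individual measurements will scatter and overlap, so the effect will appear as a shift in the distributions and in the means of the six replicates.

One might wonder about the lentivirus, since only the third group is transduced and there is no empty-vector group. To change the prediction, transduction or any puromycin selection would have to alter the spacing lastingly, by an amount comparable to the effect of hypoxia. These vectors do not replicate, and the stress of entry and selection largely subsides as the cells recover and express the transgene. There is little reason to expect it to close a gap that hypoxia has opened. An empty vector would matter for crediting a rescue to DHHC6, but no rescue is expected here.

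Fixation can shrink structures slightly, and oblique cuts through a 70 nm section can blur or distort individual gaps. All three groups undergo the same processing and are measured blind, so these effects add scatter without changing the ranking.

The student should therefore find that both hypoxic groups exceed the normal group, with no meaningful difference between hypoxia alone and hypoxia with DHHC6.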